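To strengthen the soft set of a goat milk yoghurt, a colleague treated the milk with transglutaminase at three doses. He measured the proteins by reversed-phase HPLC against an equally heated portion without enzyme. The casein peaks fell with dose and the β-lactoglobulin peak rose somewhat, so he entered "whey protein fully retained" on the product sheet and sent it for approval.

The rising β-lactoglobulin peak is the warning, because transglutaminase cannot produce that protein. Cross-linked products are probably eluting in the same place, and they could be masking a real decline. Even a level peak would therefore prove nothing. Before approval, he should run the control and all three doses on non-reducing SDS-PAGE, using a 4–20% gel and milk protein standards. Whey monomer bands that grow fainter with dose indicate modification, regardless of the chromatogram. Until he has checked, the sheet should say that retention is unconfirmed.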